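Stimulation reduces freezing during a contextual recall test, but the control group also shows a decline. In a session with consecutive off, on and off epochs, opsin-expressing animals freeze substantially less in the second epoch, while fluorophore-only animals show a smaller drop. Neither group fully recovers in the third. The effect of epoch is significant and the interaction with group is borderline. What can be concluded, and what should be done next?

The result suggests that stimulation reduces freezing, but does not establish it. The epoch effect only shows that freezing changes over the session. An opsin-specific effect rests on the interaction, which is borderline, and a significant drop in one group alone would not substitute for it.

The likeliest reason for the shared decline and incomplete recovery is within-session extinction. Visible light or tissue heating may contribute, particularly if controls rebound when the light goes off. The third epoch is not evidence of a lasting stimulation effect, since controls also stay low.

I would proceed in this order:

1. Calculate each animal's on-epoch freezing minus the mean of its two off epochs, and compare groups with a confidence interval. This cancels a linear decline, although carryover will shrink it. Label it exploratory unless it was planned.

2. Plot freezing in 20 to 30 second bins. A gradual decline suggests extinction, a step at light onset in both groups suggests a light artefact, and a larger step in opsin animals supports a real effect. Check some videos blind, because cord movement can fool automated scoring.

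3. If controls respond to light onset, cover the connections, add a masking light and use the lowest effective power and duty cycle.

4. Repeat in a fresh cohort with light separated from elapsed time. I would use two tests of about three minutes on separate days, one on and one off, in counterbalanced order. If extinction or carryover is strong, a single test comparing groups with light on from the start is cleaner. Power the study for the smallest group difference in light response that would matter, rather than adding animals until it is significant.

5. Apply the same stimulation in an open field, since increased locomotion can reduce freezing without affecting recall. Testing freezing to a conditioned tone also shows whether the effect is specific to context.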